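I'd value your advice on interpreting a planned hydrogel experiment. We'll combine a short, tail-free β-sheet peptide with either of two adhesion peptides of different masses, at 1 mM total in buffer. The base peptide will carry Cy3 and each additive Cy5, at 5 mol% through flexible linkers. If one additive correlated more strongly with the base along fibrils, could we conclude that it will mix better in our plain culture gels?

Your conclusion passes from modified molecules to unmodified ones, using one modification of each. An added group can contribute attractions of its own, and a weak binder may benefit most. Inactive Parkin, an enzyme that gathers poorly on damaged mitochondria, gathers visibly when given a self-associating tag, probably because its molecules dock together. Your dyes might likewise help a poor mixer, or hinder a good one, leading you to choose the wrong additive.

You could say only that those labeled samples differ. In lipid-tailed peptide amphiphiles, reversing Cy3 and Cy5 can change both the mean and distribution of cross-correlation, even at 5 mol% away from the β-sheet segment. I suspect the same risk for your peptides, but it needs testing.

Prepare both dye versions of all three peptides and image four mixtures. If reversal changes the winner, or shifts scores about as much as the additives differ, don't rank from images. In either case, check unlabeled mixtures for nonadditive circular dichroism at fixed total concentration, and follow each peptide's hydrogen/deuterium exchange by mass spectrometry. Good mixing should bring their kinetics closer together. Choose the additive supported by both measurements.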